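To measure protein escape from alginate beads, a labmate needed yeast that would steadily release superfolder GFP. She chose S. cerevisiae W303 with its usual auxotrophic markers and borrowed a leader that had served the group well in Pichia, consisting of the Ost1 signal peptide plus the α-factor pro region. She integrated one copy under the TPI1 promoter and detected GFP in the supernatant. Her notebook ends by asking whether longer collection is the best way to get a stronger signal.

Before extending collection, shorten the leader. Its success in Pichia does not carry over, because little of this GFP goes to the vacuole there. W303 has a working Vps10 receptor that diverts GFP from the Golgi, and the borrowed design is more vulnerable than a plain Ost1 fusion. Expect most of the otherwise secretable protein to be lost, however long you wait.

Remove the pro region together with the Kex2 site and spacer, leaving a junction that signal peptidase can cut. You sacrifice faster export from the endoplasmic reticulum, but that adds no yield here. The region's principal value for superfolder GFP lies in rescuing posttranslational import, which cotranslational Ost1 bypasses.

Verify the change before casting beads, since published experience is mixed and the mechanism rests on a single reporter. Make matched single-copy strains with Ost1 alone, your hybrid and the complete α-factor leader. Immunoblot pellets and supernatants, and keep whichever releases the most correctly sized product. Repeat this if you add a red reporter, because its preferred leader may differ.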